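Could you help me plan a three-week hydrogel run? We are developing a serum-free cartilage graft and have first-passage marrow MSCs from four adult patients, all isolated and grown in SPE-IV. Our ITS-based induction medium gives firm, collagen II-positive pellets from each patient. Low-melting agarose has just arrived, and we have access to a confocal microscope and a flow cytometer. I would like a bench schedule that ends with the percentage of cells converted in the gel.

The most important change is to keep 5% SPE-IV in the medium for the entire induction. Without it, cells prepared like yours can die in agarose by day 10, however good their pellets were. A chondrocyte control would miss this, because chondrocytes tolerate the unsupplemented medium.

1. Make up high-glucose DMEM containing 5% SPE-IV, 1% ITS, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3. Differentiation still proceeds in this mixture. Avoid swapping in ITS+ for the SPE-IV, whose protective component is unknown.
2. Suspend the cells at 9 million/mL in 2% low-melting agarose, and place 100 µL disks in 24-well plates. Cast spares from each patient, including some to be fed without SPE-IV.
3. Replace the medium daily for three days, then every two to four days through day 21.
4. Near day 10, image live/dead staining in undigested disks from both media. The benefit has been described by only one laboratory, at one dose, and its size is uncertain, so confirm it in your patients' cells.
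5. On day 21, incubate each disk in 500 µL of 100 U/mL agarase for one hour at 37°C.
6. Apply a fixable viability dye and stain surface integrin α10. Then fix, permeabilize and stain for procollagen IIB.
7. Gate on live cells and report the IIB-positive percentage. Total collagen II would include the nonchondrogenic IIA form, while α10 alone would undercount conversion.

Be prepared to exclude about half the released cells as dead. The release itself may be responsible, so take your survival estimate from undigested gels. Also, don't reject a run because sections lack collagen II matrix, as the protein may still be wholly inside the cells at three weeks. You will need to establish longer-term matrix production separately for your graft.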